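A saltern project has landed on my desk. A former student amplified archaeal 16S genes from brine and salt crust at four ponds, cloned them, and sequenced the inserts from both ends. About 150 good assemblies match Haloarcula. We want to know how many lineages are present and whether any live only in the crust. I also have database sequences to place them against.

First I must assign every sequence, database entries included, to a 16S copy type. A Haloarcula cell can carry markedly different copies, and each clone captures just one. A pooled tree could count one organism twice or invent a crust lineage, with excellent bootstrap support.

I'll align everything of at least 1,400 bases with the individual copies from finished genomes. Blocks that distinguish copies within a strain and recur in other strains will be my markers, since the clones alone cannot separate copy variation from coexisting strains. Doubtful sequences get set aside. I'll start with the type best covered by references, tally what each habitat loses, and give any other abundant type its own analysis.

After realigning with outgroups, I'll build parsimony, likelihood and Bayesian trees. They may still conflict over much of the branching, so only their strict consensus counts, and I'll favor crust clades found in several ponds. I don't know how much pooling would distort these data. Coloring an unfiltered tree by type and habitat should help me see.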